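Read hastily, two identity markers on pancreatic progenitors would tell me that the culture is ready to make insulin-producing cells. Yet those same cells can also express intestinal genes, possibly through altered patterning, and yield very little. Only finishing the differentiation establishes their worth.

My reading on the P2X7 receptor runs similarly. Entry of the dye ethidium is taken to mean that its large membrane pore has opened, but some cells admit ethidium, by an unknown route, while excluding a bigger dye. In both cases the evidence asks less of the sample than the claim does.

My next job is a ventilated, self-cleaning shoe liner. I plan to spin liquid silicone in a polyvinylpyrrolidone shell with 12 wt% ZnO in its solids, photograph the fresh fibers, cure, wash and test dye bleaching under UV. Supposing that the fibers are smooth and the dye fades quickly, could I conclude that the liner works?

My claim would also outrun my tests, and whatever goes untested can fail unnoticed. The photographs are my identity markers: they record a shape held by the shell before the core must stand alone. Bleaching is my ethidium, a real signal that doesn't require the openings I care about. The resemblance is only one of logic, but I could end up calling a sealed sheet ventilated.

I could conclude only that the material bleaches dye. ZnO in the shell can yield an active but nearly airtight film, perhaps by hindering crosslinking or encouraging core and shell to mix. I'll therefore leave it out during spinning, cure for 24 hours at 100 °C and rinse three times with ethanol. Then I'll graft from 0.1–0.35 mg/mL ZnO in isopropanol, under 365 nm light at 5 mW/cm² for two hours. Before any dye work, I'll compare airflow through the rinsed, dried liners with several particle-free mats.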